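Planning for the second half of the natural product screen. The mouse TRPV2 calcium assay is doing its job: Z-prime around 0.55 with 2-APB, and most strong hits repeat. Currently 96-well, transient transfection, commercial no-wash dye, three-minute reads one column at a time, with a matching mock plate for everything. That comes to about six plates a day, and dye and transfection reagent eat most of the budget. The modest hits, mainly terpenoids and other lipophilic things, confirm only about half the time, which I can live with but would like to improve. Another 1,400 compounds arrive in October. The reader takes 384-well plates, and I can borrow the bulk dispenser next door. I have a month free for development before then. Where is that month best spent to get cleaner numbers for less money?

I'd spend it moving to 384-well with one bulk-transfected, frozen cell batch, cutting reagent use and day-to-day variation. An inducible stable pool would be cheaper long term, but a month is tight.

Weeks one and two go on freezing cells and testing 10,000 to 20,000 per well in 25 µL, with half-strength dye and no probenecid, which activates TRPV2.

Week three goes on the lipophilic hits, which probably stick to plastic or precipitate. I'll dilute from DMSO just before use in low-binding plates.

Week four is a rerun of known hits and inactives, aiming for Z-prime above 0.5. If thawed cells disappoint, I'll bulk-transfect fresh in suspension.

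October's compounds then fit on ten plates in duplicate, which should improve confirmation, and only the hits need mock plates.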